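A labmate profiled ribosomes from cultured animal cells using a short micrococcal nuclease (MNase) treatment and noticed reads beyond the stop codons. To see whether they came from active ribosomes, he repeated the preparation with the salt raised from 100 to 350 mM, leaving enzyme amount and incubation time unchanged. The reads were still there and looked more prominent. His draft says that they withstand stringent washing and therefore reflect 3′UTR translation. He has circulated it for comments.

The draft mistakes a likely change in digestion for proof of translation. With MNase, 3′UTR footprints are stable to salt but more easily destroyed by the enzyme than coding footprints are. A larger share at 350 mM is thus expected whether or not anything is being translated. Slower cutting in high salt is a plausible, unproven reason. The supporting evidence comes from a single laboratory and others have had mixed results, so he should establish the effect in his own cells.

I would ask for these revisions, above all the first two.

1. Treat salt and nuclease as one set of conditions. Divide a lysate between 100 and 350 mM KCl, with the same detergent, 5 mM magnesium and 5 mM calcium. At each salt, run a series from about 100 units for 40–60 minutes at room temperature to six times that amount for 2.5 hours.
2. Calculate 3′UTR reads as a fraction of all mRNA reads in every sample. Mild, high-salt digestion can give as much as a fifth to a quarter, and harder digestion should give less. Compare salts where gradient traces, footprint lengths and 18S rRNA shares agree. If the difference vanishes there, enzyme activity probably explains it.
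3. Before proposing regulation, take genes with at least 100 reads and plot their 3′UTR share against the fraction of transcript length that is 3′UTR. Length often accounts for much of the spread.
4. Examine fragment size and position. Unusually short fragments that trail off across downstream stops weigh against readthrough. Frame analysis needs a different digest, such as RNase I in lower salt.
5. Investigate origin by purifying tagged ribosomes, scanning for binding-protein motifs and adding foreign RNA ahead of digestion to expose binding in the lysate.

If those controls hold, he can describe ribosome-associated 3′UTR fragments. They could still come from post-termination ribosomes or from RNA lying on ribosome surfaces.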